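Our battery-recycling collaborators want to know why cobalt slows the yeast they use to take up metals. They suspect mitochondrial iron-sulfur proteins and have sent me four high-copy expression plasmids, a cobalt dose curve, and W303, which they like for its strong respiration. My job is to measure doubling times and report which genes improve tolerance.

W303 worries me, because its spare capacity could hide a real target. Under copper, extra ferredoxin protects Hap1-defective BY4741, but functional Hap1 masks that benefit. The evidence covers only one protein and one metal, so I will pilot ferredoxin against empty vector in both strains, with and without cobalt, comparing ln(2)/doubling time. I will screen wherever protection appears. Antioxidant knockouts are out, since they can erase or reverse it. If W303 is compulsory, I will look for sensitivity in partially disabled alleles at a dose the wild type barely notices.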